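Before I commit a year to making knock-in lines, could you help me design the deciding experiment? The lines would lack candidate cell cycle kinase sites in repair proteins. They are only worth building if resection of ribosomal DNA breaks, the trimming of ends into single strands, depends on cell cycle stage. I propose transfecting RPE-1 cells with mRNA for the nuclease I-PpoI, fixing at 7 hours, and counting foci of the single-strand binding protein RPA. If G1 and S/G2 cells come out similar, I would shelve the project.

Let a 2-hour sample decide this. When RPE-1 cells receive I-PpoI mRNA, resection is largely an S/G2 event for the first 2 hours, and it starts appearing in G1 by roughly 4. Similar counts at 7 hours could make you abandon the project even though the stage dependence is there.

Seed enough coverslips to fix a single transfection at both 2 and 7 hours, with a catalytically inactive I-PpoI control at each time. Stain for RPA2, for γH2AX to show damage, and for Cyclin A to pick out S/G2 cells. Score damage and RPA within and beside the nucleoli, which house the ribosomal DNA. Then work out RPA foci per damaged cell for Cyclin A-positive and negative cells, judging each against the matching group in the control.

Make sure the early sample can answer the question. If one group has no damage, or RPA is absent from both, improve the transfection or move the fixation a little later. If the groups are already equally positive, look at 1 hour before giving up on a difference.

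Next, establish that you are counting resection. Knocking down the resection factor CtIP removes much of the RPA signal after I-PpoI cutting, and blocking the nuclease MRE11 with Mirin sharply lowers foci of RPA2 phosphorylated at Ser4/Ser8. Those responses can't yet be assumed for late G1 foci, so treat some 7-hour coverslips too.

Finally, compare the two times. A gap that survives to 7 hours means you can keep that fixation. A gap that closes means you should use the early one and present late G1 foci separately. If damaged S/G2 cells clearly lead in the early sample and their foci depend on CtIP, go ahead and build the lines.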